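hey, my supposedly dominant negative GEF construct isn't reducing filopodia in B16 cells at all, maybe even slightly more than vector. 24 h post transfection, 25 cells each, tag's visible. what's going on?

My best bet is that the construct is inactive without being dominant negative. A dead GEF only inhibits if it outcompetes the endogenous one for a limiting substrate or activator, and other GEFs can still reach Cdc42. I wouldn't trust the slight increase yet, since filopodia counts vary a lot across 25 cells.

These are the causes I'd consider, likeliest first:

1. It isn't blocking the GTPase. DH mutations often weaken GTPase binding, so nothing gets trapped, and truncations can lose their targeting. Check localisation, blot for intact protein (a visible tag doesn't prove that), and try two siRNAs against the GEF for 48 to 72 hours.

2. These filopodia don't need that pathway. B16 cells can build them from the lamellipodial network using Ena/VASP and fascin. If Cdc42 activity falls but filopodia remain, use fascin knockdown to check that your scoring detects a loss.

3. You're counting retraction fibres. A construct that shrinks the cell edge can seem to add filopodia. Film every 5 to 10 seconds for five minutes and count only structures that extend.

4. The construct really stimulates protrusion. Its remaining domains could recruit partners or activate endogenous GEFs. Suspect this if brighter cells have more filopodia and Cdc42-GTP rises, and switch to knockdown. If it's an isolated DH domain, it may be displacing endogenous GEFs from myosin II, which can inhibit them. The evidence for that is mixed, so check whether less myosin IIB co-precipitates with the endogenous GEF than in vector cells.

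The quickest test is vector, your mutant, wild-type GEF and Cdc42 T17N side by side. At 24 hours, replate on laminin (about 25 µg/ml) for two to three hours, fix in warm 4% formaldehyde and stain with phalloidin. Wash gently, as filopodia break easily. Score filopodia per length of edge, blind, in 30 to 50 cells per condition across three transfections, comparing the experiment means.

If T17N reduces filopodia and yours doesn't, the problem is your construct or choice of GEF, and knockdown will separate those. If neither does, check Cdc42-GTP by PAK pulldown (sorting first if transfection is low) before calling them Cdc42 independent.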